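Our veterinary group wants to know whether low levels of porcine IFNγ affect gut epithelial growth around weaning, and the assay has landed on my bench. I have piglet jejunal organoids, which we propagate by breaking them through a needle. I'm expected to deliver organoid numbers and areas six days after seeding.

The needle leaves injured tissue, so adding cytokine at seeding might measure how well wounded fragments survive. Mouse fragments are vulnerable to just 0.25 ng/mL immediately after disruption, yet tolerate it after 90 minutes. I can't assume that interval for pigs. I'll give mine a day in cytokine-free medium, count them, then treat for four days only, as five risks stem cell loss in mice. Alongside, I'll dose extra wells at seeding, with vehicle for both schedules. Losses confined to those early IFNγ wells would point to injury-dependent toxicity.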